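Dear student,

An iron-regulated reporter gene is meant to tell you when bacteria are short of iron. Yet one such gene, hutA, rises in mutants lacking efflux pumps while other iron-regulated genes stay flat, because the mutation triggers a stress response that also switches it on. An intervention can move an indicator without moving the thing indicated. Keep that in mind as we turn to your project.

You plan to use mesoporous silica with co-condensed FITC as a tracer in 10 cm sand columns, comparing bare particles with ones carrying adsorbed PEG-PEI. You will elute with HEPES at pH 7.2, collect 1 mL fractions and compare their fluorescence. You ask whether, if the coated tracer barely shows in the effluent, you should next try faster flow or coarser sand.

Both options trust that your modification changes only where the tracer goes. If it also has its own route to the signal, you will mistake that effect for transport. Your coating is like the mutation, and fluorescence is like hutA, though the mechanism differs and your error runs downward. You could blame the sand for holding particles that are sitting in your tubes.

You might expect a positive surface to brighten fluorescein, but on the limited evidence available, PEG-PEI leaves these particles about 5 to 20 times dimmer, probably by trapping protons around the dye. A geneticist can delete the interfering regulator. You need your coating during the run, so you must free the dye afterwards.

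First read both stocks at equal silica concentration to learn your own brightness ratio. Then rock the fractions overnight in 1 M NaOH, alongside standards made from each column's input suspension in the same buffer. Read at 490 nm excitation and 520 nm emission, and change the column only if recovery against the matching standards is still poor.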